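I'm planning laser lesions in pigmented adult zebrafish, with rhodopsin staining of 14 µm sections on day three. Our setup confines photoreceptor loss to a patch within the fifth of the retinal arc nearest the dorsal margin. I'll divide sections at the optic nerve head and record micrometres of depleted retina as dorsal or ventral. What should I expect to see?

You are sorting damage by which side of a landmark it falls on, so it matters whether that landmark and the true middle could give different assignments. They disagree only about tissue lying between them. The zebrafish nerve is ventral of the middle, and after diffuse light exposure much of the rod lesion can occupy that interval. Ventral damage then gets called dorsal, which is why those experiments need halves defined at the arc's midpoint.

Your lesion leaves that interval untouched. The outermost dorsal fifth is well beyond both the nerve and the midpoint, so each depleted micrometre is dorsal under either convention.

Expect a dorsal value equal to the patch's length in that section, and a ventral value of zero. Go ahead and divide at the nerve as planned.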